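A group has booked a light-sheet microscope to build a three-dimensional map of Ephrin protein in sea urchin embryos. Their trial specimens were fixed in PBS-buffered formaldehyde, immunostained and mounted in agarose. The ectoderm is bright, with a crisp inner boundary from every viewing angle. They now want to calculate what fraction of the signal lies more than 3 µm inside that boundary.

**Why not simply measure these specimens?**
Ordinary buffered formaldehyde, like methanol, loses cytonemes, the basal projections bearing most Ephrin signal. Cell bodies still stain convincingly, so the fraction would be falsely low.

**How should new specimens be prepared?**
Drain live embryos and fix for 20 minutes in cytoskeleton-stabilizing PEM fixative. Try 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.

**How can the group tell that it worked?**
Phalloidin should reveal basal threads up to 15 µm long. This check matters because those concentrations are only conventional starting values.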